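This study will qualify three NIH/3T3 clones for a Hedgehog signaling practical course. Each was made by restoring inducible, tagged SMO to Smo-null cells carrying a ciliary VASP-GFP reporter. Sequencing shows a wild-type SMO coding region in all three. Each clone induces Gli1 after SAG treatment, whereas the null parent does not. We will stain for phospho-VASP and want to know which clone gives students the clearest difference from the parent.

Activated wild-type SMO both lowers ciliary PKA reporter phosphorylation and induces Gli1. Predicting one response from the other becomes unsafe with SMO mutants, since W622A/R632A/R633A can suppress the reporter without supporting transcription. All three clones here carry wild-type SMO, so we will use the ordinary expectation of a high signal in the parent and a lower one after rescue. No mutant panel is needed.

**Treatment.** Each clone and the parent will be induced and given vehicle or 100 nM SAG for 24 hours. A 15-minute forskolin pulse will precede fixation. We will begin at 100 nM and adjust the dose until the response is intermediate, because saturation would obscure differences. An H89 condition must block that response.

**Imaging.** Acquisition settings will be held constant. We will also record ciliary SMO, so that differences in expression can be recognized.

**Quantification.** Cilia will be segmented from the GFP channel of sum projections. Dilating each mask by roughly ten pixels will define a surrounding ring, whose mean will be subtracted from the ciliary mean in each channel. The outcome is corrected phospho-VASP divided by corrected GFP. Each biological replicate will contribute one mean per condition.

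**Decision.** A SAG-dependent decrease will be read as normal suppression of ciliary PKA by SMO. We will select the clone with the largest reproducible separation from the SAG-treated parent. The existing Gli1 measurements already establish transcriptional rescue.

**Limits.** Experience with this reporter is mixed across laboratories, so instructors should confirm the separation on the classroom microscope before term. Conclusions will apply only to cilia in these fibroblasts, at this expression level and endpoint.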